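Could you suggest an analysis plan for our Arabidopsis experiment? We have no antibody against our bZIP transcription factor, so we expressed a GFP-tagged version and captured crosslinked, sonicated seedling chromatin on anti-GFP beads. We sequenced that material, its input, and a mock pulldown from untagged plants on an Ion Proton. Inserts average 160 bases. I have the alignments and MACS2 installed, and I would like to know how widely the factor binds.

A quick run against your input could overstate the number of sites severalfold. MACS2 takes local background from whichever control you supply, so a thin or patchy one can make ordinary coverage significant. Neither the tag nor the sequencer changes that.

Make three peak sets: against input, against mock, and with `-c` omitted. Give all three `--nomodel --extsize 160 -q 0.05` and the same Arabidopsis genome size, then exclude known artifact regions. Tabulate counts and overlaps, and see how they hold at `-q 0.01`.

Spend most of your effort on peaks that appear only with a control. Examine them apart from the shared ones, comparing summit height with neighboring ChIP coverage, and motif frequency with matched random DNA. Retain a control that contributes distinct, motif-rich summits or chiefly eliminates artifacts. If its contribution is flat and lacks the motif, take the uncontrolled set and delete sites that also pile up in the controls.

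Check any known targets and present all counts. Experience with this effect comes from limited liver data, so your controls may well pass.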